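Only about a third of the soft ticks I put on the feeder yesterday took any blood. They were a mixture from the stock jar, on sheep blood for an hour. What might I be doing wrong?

My best bet is that many of them weren't hungry. A stock jar holds recently fed ticks, nymphs preparing to moult and females busy laying, so a third feeding could happen on a perfectly good feeder. Pick ticks that are at least four to six weeks past their last meal and two weeks past a moult, and feed similar sizes together. In some species, including Ornithodoros moubata, larvae don't feed at all.

The next suspect is cool blood, because it can sit several degrees below the heater setting. Measure right at the membrane, aim for 37 to 38°C, and let it warm for 15 minutes before adding ticks.

After that comes the membrane, especially if the large ticks fed and the small ones didn't. If you use Parafilm, stretch it both ways until nearly transparent, and make sure no air separates it from the blood. Rubbing the tick side with hair from an untreated host can encourage probing. Keep the ticks confined against it, dark and undisturbed. An hour is normally enough for nymphs and adults, and sheep blood is usually fine if it's defibrinated or heparinised and under about a week old. Avoid EDTA.

To tell these apart, confirm the temperature, then run 20 ticks known to be hungry beside 20 from the stock jar. Without feeding records, choose the flattest, most active ones. If around three quarters of the selected group feed, your setup is fine. If both groups do badly, watch what they do: wandering suggests weak heat or odour cues, repeated probing suggests a thick membrane, and attaching but soon leaving points to the blood. For that, try a fresh batch with 1 mM ATP added just before feeding.

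Give persistent refusers another two or three weeks before trying again. If they're O. tholozani larvae, which seem too small for membranes, try immersing five in 100 µL of heparinised cattle blood overnight at 35°C, then rinse and dry them. Meanwhile, move yesterday's engorged ticks into a dated jar while they're easy to recognise, and you'll have your first synchronised cohort.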